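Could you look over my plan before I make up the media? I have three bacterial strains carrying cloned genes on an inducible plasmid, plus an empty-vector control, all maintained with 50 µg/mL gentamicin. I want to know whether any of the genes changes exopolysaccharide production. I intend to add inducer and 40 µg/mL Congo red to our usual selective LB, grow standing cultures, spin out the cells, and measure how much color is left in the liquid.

Make one change: leave gentamicin out of every culture and control that contains dye. Gentamicin can precipitate Congo red, and the precipitate spins down with the cells, so you would count it as polysaccharide binding. A cell-free tube containing the antibiotic will not reliably correct this, because less soluble dye remains to measure and cells may alter how much precipitates. The evidence is qualitative, but your concentrations supply enough positive charge in principle to pair with all the dye.

1. Test the medium first. Incubate and centrifuge cell-free dye medium with and without each additive, including your inducer. Add a separate gentamicin tube if you want to see its effect. Your final recipe should give no red pellet and no loss of absorbance.
2. Grow the overnights with gentamicin, then pellet them and resuspend in antibiotic-free LB.
3. Start all four strains at OD600 0.05 in LB with inducer and 40 µg/mL Congo red.
4. Prepare cell-free dye medium and a dye-free culture of each strain, also without gentamicin.
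5. Incubate everything together without shaking. Break up pellicles, spin at 14,000 × g for five minutes, and read the supernatants at 490 nm against plain LB.
6. Calculate percent bound as 100 × [1 − (S − B)/C], where S is the sample reading, B is its dye-free counterpart, and C is the cell-free dye medium. Normalize to biomass if growth differs.
7. Plate dispersed endpoint cultures with and without gentamicin. Divide the selective count by the nonselective count to find the fraction that kept the plasmid.

Plasmid loss would tend to make your genes look less effective than they are. If it is substantial or uneven among strains, shorten the incubation, integrate the constructs, or change to a marker whose antibiotic passes the test in step 1.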